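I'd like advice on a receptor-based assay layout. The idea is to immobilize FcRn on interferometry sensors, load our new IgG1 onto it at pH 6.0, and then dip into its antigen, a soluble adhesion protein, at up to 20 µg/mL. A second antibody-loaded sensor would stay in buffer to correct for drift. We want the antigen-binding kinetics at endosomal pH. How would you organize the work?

Begin by testing whether FcRn keeps hold of your antibody when antigen arrives. An IgG1 against NECL-5 is known to leave FcRn, FcγRIa and FcγRIIIa faster after binding antigen. That is a narrow precedent, but it warrants a check, because within minutes the loss can exceed everything the antigen adds. The trace may then head downward with hardly any rise, and your drift sensor would account for only the antigen-free part of the loss.

Keep every solution at pH 6.0. Prepare three sensors with equal amounts of your IgG1, and assign them to 20 µg/mL antigen, an irrelevant protein and plain buffer. Add a sensor bearing an irrelevant antibody in antigen. Follow all four for 5–10 minutes.

Read the raw data. If the specific combination is the only one to drop faster than buffer, consider it affected. Dipping under the buffer curve confirms that antibody is being released.

A clean result lets you proceed as designed. Otherwise, your best option is to link the IgG1 directly to amine-reactive sensors, establish that the drop has disappeared, and measure antigen binding there at pH 6.0.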